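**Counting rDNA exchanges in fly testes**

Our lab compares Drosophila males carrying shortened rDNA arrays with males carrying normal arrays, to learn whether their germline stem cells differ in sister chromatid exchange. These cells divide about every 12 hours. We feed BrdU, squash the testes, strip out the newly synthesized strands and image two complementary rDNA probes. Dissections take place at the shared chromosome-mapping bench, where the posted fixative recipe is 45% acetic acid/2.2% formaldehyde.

The posted fixative contains too much acid for this experiment. Within 4–5 minutes it can damage DNA enough for probes to bind in flies that never ate BrdU. Exonuclease III probably uses the breaks to enter either strand, putting color on the wrong sister and making exchange counts unreliable.

1. **Make 13% acetic acid/4% formaldehyde instead.** Combine 620 µL water, 130 µL glacial acetic acid and 250 µL 16% formaldehyde. This substitution matters most.
2. Protect the DNA with 1 mM EDTA in all solutions except the exonuclease reaction and the rinse before it, where it would inhibit digestion.
3. Feed BrdU for 16–18 hours to cover one S phase. Reserve unlabeled males of both genotypes as controls for the entire procedure.
4. Loosen the chromosomes by swelling testes for 5–10 minutes in 0.5% sodium citrate, then give them **4–5 minutes in the low-acid mixture**.
5. Flatten the tissue under a coverslip, freeze in liquid nitrogen and lift the coverslip off. Dehydrate in ethanol and dry.
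6. Rehydrate, then clear ribosomal transcripts with RNase A (37°C, 15 minutes). Stabilize the spreads in 4% formaldehyde/PBS, dehydrate and dry again.
7. Sensitize the BrdU strands with Hoechst 33258 (0.5 µg/mL, 15 minutes), and nick them with 365 nm light (5,400 J/m²).
8. Uncover the parental strands with exonuclease III (3 U/µL, 37°C, 15 minutes).
9. Wash, equilibrate in 50% formamide/2× SSC for 10 minutes at room temperature, and pass through cold ethanol. Avoid heat, which would open intact DNA.
10. Denature the probes separately, chill, and hybridize at 37°C for 16 hours.
11. Require essentially blank controls before counting, because 13% reflects bench experience and has not been optimized. If they fluoresce, suspect the fixative first and find a lower acid level that still spreads well. In labeled males, unexchanged chromosomes should carry one color on each sister.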